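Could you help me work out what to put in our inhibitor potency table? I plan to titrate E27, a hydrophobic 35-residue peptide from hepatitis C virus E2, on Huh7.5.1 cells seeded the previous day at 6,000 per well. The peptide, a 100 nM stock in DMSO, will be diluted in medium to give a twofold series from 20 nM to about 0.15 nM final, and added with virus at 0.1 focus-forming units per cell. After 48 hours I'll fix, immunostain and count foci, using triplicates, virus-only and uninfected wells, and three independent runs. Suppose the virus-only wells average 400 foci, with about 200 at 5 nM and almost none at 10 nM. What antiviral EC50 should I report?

The detail that stands out is your 100 nM stock in DMSO. Reaching 20 nM takes only a fivefold dilution, so the top well contains 20% DMSO. The 10 nM well contains 10%, and your apparent midpoint at 5 nM contains 5%. These assays normally keep DMSO at or below about 0.5%.

Could the loss of foci simply reflect damaged cells? A hydrophobic peptide can disrupt membranes, though that usually takes micromolar concentrations. The solvent is a much likelier cause. Over 48 hours, 5% DMSO will seriously stress Huh7.5.1 cells, and 10% will kill most of them. That alone could halve the foci at 5 nM and abolish them at 10 nM. Your virus-only and uninfected wells contain no DMSO, so they can't separate this from inhibition, and three runs would repeat the same artifact.

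You shouldn't report an antiviral EC50 from these data. The curve crosses 50% at about 5 nM, but you can't attribute that to E27.

First check whether the stock is really 100 nM rather than 100 µM. If it is, make one of at least 20 µM, which gives 0.1% DMSO at your top dose. Hold DMSO constant in every well, including the virus-only controls, and measure viability in parallel over the same 48 hours. Fit the EC50 against that vehicle control and report it alongside the CC50. Until then, enter "not determined" in the table.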